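When a little activity produces a complete response, the response cannot tell a little from a lot.

In worms, phosphorylation loosens the lamin mesh lining the nucleus, so that detergent washes it out. Mutants missing a few phosphorylation sites can wash out normally yet fail to move lamin into the nuclear interior, possibly because extraction demands less phosphorylation.

In immunology, chloroquine can reduce the number of molecules that display antigen to T cells. A control using plenty of ready-made antigen fragment still looks normal, probably because the remaining molecules stimulate the T cells fully. Both tests can be passed by a weakened system.

Exercise.

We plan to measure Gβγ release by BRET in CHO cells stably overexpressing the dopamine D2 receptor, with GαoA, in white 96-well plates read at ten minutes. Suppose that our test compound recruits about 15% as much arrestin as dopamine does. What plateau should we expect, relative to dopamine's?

Solution. Each receptor activates many G proteins, so the sensor may need only a fraction of the available activity. Our compound's feeble stimulus corresponds to the leftover phosphorylation or display molecules, and may likewise be enough. A guess of 50% would then be far too low, and a full curve could be mistaken for G protein bias.

In HEK293 cells, very weak D2 agonists, including one reported inactive in a cAMP assay, can match dopamine at GαoA. Provisionally predict 95–100%. Labs' results are mixed and CHO cells may differ, so include the weak agonist aripiprazole. If it matches dopamine, rank efficacy by Gαi1 activation or arrestin recruitment. For bias, fit the operational model, subtract dopamine's transduction coefficient, log(τ/KA), from the compound's, and compare that difference between pathways.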